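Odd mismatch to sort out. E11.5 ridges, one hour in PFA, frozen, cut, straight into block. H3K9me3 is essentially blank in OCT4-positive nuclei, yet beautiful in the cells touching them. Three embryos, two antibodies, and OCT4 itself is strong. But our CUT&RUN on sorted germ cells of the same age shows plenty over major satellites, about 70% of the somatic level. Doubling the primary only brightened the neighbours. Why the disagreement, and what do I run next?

My best bet is that your sections need more fixation, so I would post-fix them next. With routine fixation, E11.5 germ cells can look blank for H3K9me3 while their neighbours stain normally, even though the mark is only somewhat reduced. That fits your CUT&RUN and the lack of gain from extra primary. Altered epitope availability is the suspected cause, but this is unproven. Neither strong OCT4 nor bright neighbours can validate the blank.

Take adjacent sections, wash off the OCT in PBS, and compare your current protocol with post-fixing in 4% PFA for 10 minutes at room temperature or 30 minutes at 37°C. Rinse, block and stain each condition for H3K9me3 and OCT4 and, in parallel, total H3. Image at identical settings. You should not need heat retrieval. Fix future ridges for three hours in ice-cold 4% PFA, and still post-fix.

These are the explanations I would consider, in order:

- If the longer, warmer post-fix restores germ cell foci, it was fixation. Expect them to be somewhat weaker than the neighbours. Total H3 that starts weak and also recovers strengthens the case, although normal H3 does not exclude a local problem.
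- The mark may be present but spread out, because germ cell nuclei are large and their chromocentres less distinct at this age. Check DAPI, then measure signal through whole nuclei and in DAPI-dense regions, with an extra exposure that lets the neighbours saturate.
- The CUT&RUN may overstate the level. Somatic contamination contributes satellite reads, and scaling to total reads can hide a global loss. Stain a sorted aliquot for OCT4, and check satellite signal against IgG and a spike-in with matched cell numbers.
- Phosphorylation of neighbouring serine 10 can block some H3K9me3 antibodies. This matters mainly if the blank cells are in late G2 or mitosis, which an H3S10ph stain will show.

Confirm the result in nuclear spreads, which stain more consistently. Dissociate fresh, pooled ridges in TrypLE for six minutes at 37°C, wash in PBS with 5% serum, and dry slowly on slides covered with 1% PFA and 0.15% Triton, pH 9.2. Use the same antibody as for CUT&RUN, and include OCT4 and somatic cells. Foci in the spreads would implicate section preparation. I would only call it a real loss if post-fixed sections and spreads are both blank and the calibrated CUT&RUN also drops.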